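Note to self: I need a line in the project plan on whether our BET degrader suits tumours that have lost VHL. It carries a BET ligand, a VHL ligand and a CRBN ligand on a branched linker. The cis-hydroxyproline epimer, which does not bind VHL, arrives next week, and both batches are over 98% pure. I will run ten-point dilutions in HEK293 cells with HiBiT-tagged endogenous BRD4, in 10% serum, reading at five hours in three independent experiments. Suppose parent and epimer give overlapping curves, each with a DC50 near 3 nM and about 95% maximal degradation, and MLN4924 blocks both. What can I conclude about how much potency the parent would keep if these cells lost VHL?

The parent can recruit two ligases, while the epimer retains the BET and CRBN ligands but cannot bind VHL. Overlapping curves near 3 nM would therefore show that a molecule of this design can degrade BRD4 efficiently without recruiting VHL. MLN4924 supports dependence on a cullin ligase, although it cannot distinguish the two. CRBN is the natural explanation for the epimer's activity.

Contamination with parent is not a credible explanation, because less than 2% could not reproduce the whole curve. The 95% plateau could conceal differences in rate, but ten-point dilutions also compare the unsaturated region. Endogenous tagging avoids overexpression, and five hours leaves little time for toxicity to mimic degradation.

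The harder issue is treating the epimer as the parent in a cell without VHL. That control ordinarily answers a yes-or-no question about a degrader with one ligase ligand, where activity disappears and modest differences in uptake hardly matter. Here I would be using it quantitatively, which requires equal free intracellular concentrations. Inverting the hydroxyproline centre can change internal hydrogen bonding and folding, and a large branched molecule is likely to be limited by permeability. Better entry by the epimer could offset the loss of a real VHL contribution. Matching curves in 10% serum at five hours would not separate those effects, since DC50 refers to the concentration added to the medium. Such compensation is only a possibility, but nothing planned measures it.

For the project plan, I will write that VHL recruitment is unnecessary for potent degradation by the epimer, and that the parent is expected to remain active after VHL loss, with its retained potency still unmeasured. The one check is to run the parent itself in matched VHL knockout and unedited HiBiT cells before quoting any figure. I am fairly confident that substantial activity would survive in these cells, but considerably less sure that the DC50 would stay near 3 nM.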